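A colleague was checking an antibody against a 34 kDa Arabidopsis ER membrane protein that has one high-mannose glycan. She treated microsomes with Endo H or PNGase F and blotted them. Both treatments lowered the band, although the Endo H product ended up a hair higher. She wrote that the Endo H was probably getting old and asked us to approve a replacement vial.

This pattern can arise from two complete digestions, because Endo H leaves one GlcNAc behind and PNGase F leaves none. Despite weighing just 0.2 kDa, that sugar can visibly retard a membrane protein this small. Weak enzyme would instead leave some protein at the untreated height. Before ordering anything, she should rerun the digests in neighbouring lanes with light, matched loads. Such gaps are not guaranteed, but a repeatable one indicates that her gel distinguishes the one-sugar product from the sugar-free product, whose new aspartate may also influence migration.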